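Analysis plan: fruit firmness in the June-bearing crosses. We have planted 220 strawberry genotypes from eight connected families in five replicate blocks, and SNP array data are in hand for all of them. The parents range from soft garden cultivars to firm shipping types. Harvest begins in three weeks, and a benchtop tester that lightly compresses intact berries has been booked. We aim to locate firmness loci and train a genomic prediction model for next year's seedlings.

The only planned phenotype is one compression reading of the whole berry. It may blend skin, flesh, size and turgor, and it can carry much less genetic signal than separate hand scores of the two tissues. Those scores will therefore be our primary traits.

Assessors will train together on two nine-point scales: a thumb rub for skin (very fragile to very strong) and a gentle squeeze for flesh (very soft to very firm). On picking day, three ripe primary or secondary berries per plot will be compressed first and then scored, with assessor and date recorded.

We will fit each trait separately, with genotype fixed and date and assessor random, and carry forward adjusted means weighted by replication.

Because the evidence favoring hand scores is narrow, we will compare all three traits on heritability, H² = Vg/(Vg + Ve/r), using genotypic variance, residual variance and replicate number. We will also correlate genomic predictions with held-out means over 100 random 80:20 splits. Scoring will end only if the tester performs at least as well on both criteria.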